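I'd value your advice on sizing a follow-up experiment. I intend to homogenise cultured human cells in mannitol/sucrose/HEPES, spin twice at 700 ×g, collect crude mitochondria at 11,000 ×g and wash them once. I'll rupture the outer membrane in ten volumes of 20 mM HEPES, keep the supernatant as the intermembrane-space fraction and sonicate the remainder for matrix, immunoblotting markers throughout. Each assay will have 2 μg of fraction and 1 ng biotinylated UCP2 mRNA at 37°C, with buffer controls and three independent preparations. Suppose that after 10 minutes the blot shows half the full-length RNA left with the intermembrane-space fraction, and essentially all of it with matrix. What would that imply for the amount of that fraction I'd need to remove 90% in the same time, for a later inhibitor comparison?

One nanogram of a kilobase-scale RNA is roughly 3 fmol, far below saturation for typical ribonucleases. Since one cut removes a molecule from the full-length band, loss should be exponential. Halving with 2 μg means that 90% removal needs ln(10)/ln(2), or 3.3 times as much.

Cytosolic ribonucleases could survive one wash, and hypotonic HEPES also bursts lysosomes in the crude pellet, releasing their nucleases. Either could contribute appreciably, and the inactive matrix does not exclude this. However, their amounts scale with the fraction too, so they affect the enzyme's identity without changing the calculation.

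More fraction also brings more residual sugar, salt and RNA. Mannitol and sucrose should be harmless at these levels. Endogenous RNA would have to approach saturation to bend the response, which is unlikely with a few micrograms of soluble extract.

About 6.6 μg, or 7 μg in practice, should therefore remove 90% in 10 minutes. Reaction volume and buffer should stay constant, and a pilot at 4, 7 and 10 μg would confirm the amount and that the remaining band is quantifiable. Inhibitor results will describe this fraction's activity, with cytosolic and lysosomal markers needed before assigning it to the intermembrane space.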